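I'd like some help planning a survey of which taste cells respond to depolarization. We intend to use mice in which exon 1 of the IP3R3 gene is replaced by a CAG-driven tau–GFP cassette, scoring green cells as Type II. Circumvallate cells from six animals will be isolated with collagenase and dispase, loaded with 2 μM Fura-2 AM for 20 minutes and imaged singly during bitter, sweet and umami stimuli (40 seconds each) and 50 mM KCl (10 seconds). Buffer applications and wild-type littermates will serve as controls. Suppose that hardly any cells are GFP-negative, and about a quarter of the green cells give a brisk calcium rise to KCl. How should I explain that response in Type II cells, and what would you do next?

The scarcity of GFP-negative cells makes me doubt that green means Type II here. Type II cells are a minority, roughly a third of a taste bud, so most isolated cells should be dark. CAG is a strong, broadly active promoter, and it can drive GFP whether or not the surrounding IP3R3 gene is normally expressed. Type I and Type III cells would then be green too.

Type III cells have voltage-gated calcium channels and respond briskly to KCl, whereas Type II cells generally do not. A quarter of a mixed population is plausible for Type III cells. Buffer and wild-type controls cannot correct that misassignment.

Your responders are therefore most likely mislabelled Type III cells, and I would not report them as Type II. Stain tissue sections and imaged cells for PLCβ2 and for SNAP25 or CA4, expecting the KCl responders to carry the Type III markers. Then repeat the survey with a validated reporter such as TRPM5-GFP, which also leaves IP3R3 intact for your bitter, sweet and umami responses.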